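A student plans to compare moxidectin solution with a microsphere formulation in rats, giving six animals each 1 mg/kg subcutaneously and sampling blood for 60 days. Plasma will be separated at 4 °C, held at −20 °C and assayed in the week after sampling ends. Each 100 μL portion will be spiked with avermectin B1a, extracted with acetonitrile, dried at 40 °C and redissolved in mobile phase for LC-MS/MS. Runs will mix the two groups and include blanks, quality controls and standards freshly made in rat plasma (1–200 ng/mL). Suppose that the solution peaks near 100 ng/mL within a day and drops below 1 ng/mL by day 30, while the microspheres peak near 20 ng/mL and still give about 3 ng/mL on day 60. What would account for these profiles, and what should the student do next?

The profiles indicate sustained release from the microspheres. The solution is absorbed quickly and then cleared, whereas the depot releases drug slowly, lowering the peak about fivefold and maintaining levels through day 60.

Could storage losses explain this? Moxidectin should keep well for two months at −20 °C, and both groups share the same storage times and runs. Any loss would affect matched time points similarly, so it would not give the microspheres both a lower peak and a higher tail.

The student should next compare Cmax, Tmax, AUC and time above the target concentration using individual animals' curves, then sample beyond day 60 in a follow-up to define the microspheres' terminal phase.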